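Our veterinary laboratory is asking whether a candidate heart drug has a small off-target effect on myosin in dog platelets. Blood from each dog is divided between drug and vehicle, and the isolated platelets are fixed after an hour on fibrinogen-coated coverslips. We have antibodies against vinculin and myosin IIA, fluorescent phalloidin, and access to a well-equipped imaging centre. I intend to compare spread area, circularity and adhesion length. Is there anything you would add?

Make nanoscale packing your main readout, because slight myosin inhibition can loosen it while leaving all three planned measurements nearly unchanged. With STED, divide background-subtracted integrated phalloidin intensity across each bundle by its width, and record median myosin IIA cluster intensity per cell. Both should drop. With STORM and DBSCAN, measure vinculin cluster area and localisations per cluster area, expecting bigger, sparser clusters. Process each dog's samples together under identical settings. Support for this approach is slim, so validate it in dogs using 3 µM blebbistatin and micropost force measurements.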